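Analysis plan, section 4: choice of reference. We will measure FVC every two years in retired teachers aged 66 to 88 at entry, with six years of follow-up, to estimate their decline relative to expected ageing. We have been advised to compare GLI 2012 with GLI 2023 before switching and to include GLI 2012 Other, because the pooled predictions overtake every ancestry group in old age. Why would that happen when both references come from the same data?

A refitted regression is not bound to stay within the group range as an average is. At average height, GLI 2023 predicted FVC exceeds every 2012 group after about 78 in women and 91 in men, lowering percent predicted even for European ancestry. Its late-life relative decline is about a quarter to a third slower.

The specific cause is unsettled. Constant group weights leave the weighted European share rising through adulthood, and the age curve may absorb that trend, although a changing mix alone cannot exceed the European value. Alternatively, refitting may have altered the curve where data are sparse, and GLI 2012 may itself overstate late-life decline. Comparing references works under either explanation.

We will therefore calculate both across the teachers' ages, sexes and heights, comparing volumes and annual change as a percent of predicted FVC. Existing percentages will be multiplied by old prediction / new prediction. We will fit the decline model under GLI 2023 and again under GLI 2012 Other, the four-group average, and report both estimates.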